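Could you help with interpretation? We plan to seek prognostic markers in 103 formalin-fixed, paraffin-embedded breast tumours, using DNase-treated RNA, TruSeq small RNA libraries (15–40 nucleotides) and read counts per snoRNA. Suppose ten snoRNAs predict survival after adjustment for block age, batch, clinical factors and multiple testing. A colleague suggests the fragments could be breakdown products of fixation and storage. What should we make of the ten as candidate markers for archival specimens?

Let's draw a snoRNA, roughly 60 to 300 nucleotides long, beside our 15–40 nucleotide window. We are counting pieces, so our colleague is right to ask where they came from.

TruSeq small RNA chemistry was designed around microRNAs, and it relies on a 5′ phosphate and a 3′ hydroxyl for ligation. Cellular processing can give snoRNA fragments those ends. Chemical hydrolysis during fixation and storage mostly leaves a 5′ hydroxyl and a cyclic or 3′ phosphate, which ligate poorly without end repair. Our libraries therefore select against much of the damage, although some breakdown products will get through. Even those can reflect how much parent snoRNA the tumour contained.

What would it take for breakdown to create a false survival signal? It would have to track outcome, for example because older blocks came from patients given less effective treatment. We have adjusted for block age, batch and clinical factors, which covers the main routes. Unrecorded fixation differences could remain, but they would need to follow survival strongly and independently of all those variables. They are more likely to add noise. We can check by seeing whether the associations survive adjustment for a general degradation measure, such as the ribosomal fragment fraction.

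We should therefore treat the ten as legitimate candidate prognostic markers for archival specimens and test them in an independent paraffin cohort, using an assay that detects the same fragments. Their usefulness there does not depend on their origin. We would need matched frozen tissue only to claim that the fragments exist in living tumours or reflect full-length snoRNA levels.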